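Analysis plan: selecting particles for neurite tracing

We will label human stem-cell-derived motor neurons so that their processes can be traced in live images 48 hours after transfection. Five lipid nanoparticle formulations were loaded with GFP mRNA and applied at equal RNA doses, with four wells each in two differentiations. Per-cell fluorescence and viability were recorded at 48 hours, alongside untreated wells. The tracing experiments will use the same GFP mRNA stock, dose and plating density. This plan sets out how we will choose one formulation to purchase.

The usual approach is to take the brightest well-tolerated formulation, and its flaw is that a ranking obtained with one RNA may not hold for another. When GFP stands in for Cas9 mRNA plus a guide, for example, even a severalfold lead can turn into a deficit, and dimmer candidates must be compared by editing before they are dropped.

In this project, the screened transcript is the one we will use, in the same cells, at the same dose and time. Fluorescence is itself the outcome we need. We will therefore select directly from the existing measurements.

1. We will identify live neurons with identical segmentation settings in all wells and check that the detector was not saturated.
2. We will use untreated wells from each differentiation to set the background and the threshold for a positive cell.
3. For every well, we will calculate median background-subtracted fluorescence, the fraction of positive neurons, and viability relative to untreated wells. Individual cells will not count as independent replicates.
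4. We will exclude formulations that cause clear cell loss or neurite beading, because damage would distort the shapes we intend to trace.
5. We will average the well medians for each remaining formulation within each differentiation and rank those averages. The leader's advantage will be reported as its average divided by the runner-up's, separately for the two differentiations.
6. We will inspect the leader's images to confirm that enough neurons are labeled and that thin processes can be followed.
7. We will purchase the brightest formulation that passes these checks. If the top two differ by no more than the variation between batches, we will take the gentler or cheaper one.

No additional screen is required for this purchase.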